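How much can depend on the ingredient that nobody is studying? I have been reading about putting DNA into Ilyonectria fungi stripped of their walls. Concentrated sugar is there to stop the cells bursting, yet customary sorbitol gives almost no transformed colonies, while equally concentrated mannitol works. The reason is unknown.

Flow cytometry offers another case. When proteins displayed on cells are tested for binding a labelled target, albumin at blood-like levels can brighten the binders and leave the negative controls dark. Crowding may be responsible, or reduced loss of target to plastic. In both cases, something abundant and supposedly passive helps to set the answer.

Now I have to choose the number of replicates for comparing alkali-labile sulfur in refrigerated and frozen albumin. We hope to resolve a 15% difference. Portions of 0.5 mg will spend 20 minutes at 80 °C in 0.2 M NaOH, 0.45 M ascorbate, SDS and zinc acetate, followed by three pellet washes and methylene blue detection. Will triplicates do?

This plan also holds a supporting reagent at one enormous concentration, where slight side effects can grow large. Ascorbate stands where the sugar and the cytometrist's albumin stood, and sulfide yield corresponds to colonies or brightness. Those cases go in opposite directions, so they cannot give me the sign. It is simply known that ascorbate cuts the yield sharply in this hot alkali, by an unexplained route. I would be replicating a shrunken signal, and might miss a real storage effect.

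Unlike the fungal sugar, it needs no replacement, because sulfide release works without a reductant. I will mix each 50 µL sample with only 100 µL of 0.4 M trisodium phosphate, 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate, then heat for 45 minutes at 95 °C. Phosphate gives less scatter than NaOH, so I will estimate the variance from a pilot in this mixture and set the replicate number from that.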